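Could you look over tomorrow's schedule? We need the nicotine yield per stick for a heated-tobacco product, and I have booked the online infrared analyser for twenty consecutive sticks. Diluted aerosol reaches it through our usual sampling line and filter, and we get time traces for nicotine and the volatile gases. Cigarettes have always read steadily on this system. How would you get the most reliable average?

Most people would discard the opening sticks as conditioning and average the plateau. That risks reading low, because accumulating heated-tobacco deposits can soak up and delay nicotine, even where cigarettes read steadily.

Spend ten sticks on a pilot, starting with a clean line and fresh filter. Plot each stick's yield and how far nicotine peaks behind acetaldehyde. Keep only the initial sticks, before that delay grows or yield drops. Split your remaining sticks into runs that short, cleaning and changing the filter between them, and average the run means. If timing and recovery stay stable, longer runs are fine.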